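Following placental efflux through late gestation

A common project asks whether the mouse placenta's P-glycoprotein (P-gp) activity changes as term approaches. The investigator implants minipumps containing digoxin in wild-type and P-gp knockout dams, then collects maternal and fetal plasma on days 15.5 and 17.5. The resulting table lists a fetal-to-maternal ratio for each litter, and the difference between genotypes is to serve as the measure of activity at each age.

The choice of substrate largely decides whether this design works. In mice, P-gp is sandwiched between two syncytiotrophoblast layers whose cytoplasms communicate through pores about 1.4 nm wide. Digoxin, with a minimal projection diameter of 1.3 nm and low membrane permeability, is thought to pass through them unchallenged. Expect the genotypes to differ little even when the pump is highly active. Success as a brain probe offers no assurance here.

Use paclitaxel, which is lipophilic, measures 1.6 nm and responds severalfold to loss of P-gp. Deliver about 3 µg/h subcutaneously for 48 hours, confirm steady state, and assay plasma down to 0.2 ng/mL.

Binding must also be measured, because fetal albumin roughly triples over this interval. Perform equilibrium dialysis for each age and genotype, multiply each concentration by its unbound fraction, and form the fetal-to-maternal ratio. Then divide the knockout ratio by the wild-type ratio at each age.

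The size criterion has limited support, so validate any alternative substrate in knockouts. It does not extend to the single-layered human syncytium.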